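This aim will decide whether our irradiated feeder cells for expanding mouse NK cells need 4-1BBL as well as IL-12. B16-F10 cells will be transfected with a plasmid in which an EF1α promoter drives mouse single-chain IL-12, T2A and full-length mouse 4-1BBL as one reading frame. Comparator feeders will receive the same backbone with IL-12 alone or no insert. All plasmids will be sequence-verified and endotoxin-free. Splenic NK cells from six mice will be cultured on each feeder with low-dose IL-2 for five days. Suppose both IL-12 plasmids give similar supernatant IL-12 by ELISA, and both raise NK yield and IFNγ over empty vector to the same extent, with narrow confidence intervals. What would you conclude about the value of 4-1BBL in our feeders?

Both IL-12 plasmids improve yield and IFNγ over empty vector, so the NK cells respond and the cytokine is active. Similar ELISA values argue against unequal IL-12 doses hiding a benefit. Six mice and narrow intervals make noise an unlikely explanation, and the plasmid quality largely removes cloning errors and endotoxin from consideration.

All of that, however, concerns IL-12 or the assay. For the comparison to test 4-1BBL, the ligand must be on the feeder surface with its receptor-binding domain facing outward, and nothing measured shows that.

Ordinarily I would trust a shared reading frame to deliver both products, but the topology here gives me pause. IL-12 has a signal peptide, so the ribosome is already docked at the ER and threading protein inward when it reaches T2A. The ligand is a type II membrane protein, which needs its amino terminus in the cytosol and its carboxyl terminus outside. After successful skipping, its own signal anchor may well insert it correctly, although its leading segment might follow IL-12 into the channel. Where skipping fails, I would expect that anchor to stop transfer and leave the binding domain in the cytosol. Ribosomes can also drop off at T2A. These are risks and not demonstrated faults, but each could reduce useful ligand while leaving plenty of IL-12 in the medium.

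A true lack of benefit is also plausible. Resting NK cells carry little 4-1BB, and five days is a short expansion. Still, cytokines and tumour contact should induce some receptor, so I would not redesign the culture before knowing whether the ligand was offered.

I would conclude that this construct adds nothing measurable over IL-12 alone, but I would not yet drop 4-1BBL. My one check would be to stain intact, irradiated feeders with mouse 4-1BB-Fc, alongside IL-12-only feeders and cells expressing the ligand alone as negative and positive controls. Only with good surface binding would I call it dispensable for this five-day protocol. I am confident that the present data leave its value unsettled, though unsure whether display has actually failed.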